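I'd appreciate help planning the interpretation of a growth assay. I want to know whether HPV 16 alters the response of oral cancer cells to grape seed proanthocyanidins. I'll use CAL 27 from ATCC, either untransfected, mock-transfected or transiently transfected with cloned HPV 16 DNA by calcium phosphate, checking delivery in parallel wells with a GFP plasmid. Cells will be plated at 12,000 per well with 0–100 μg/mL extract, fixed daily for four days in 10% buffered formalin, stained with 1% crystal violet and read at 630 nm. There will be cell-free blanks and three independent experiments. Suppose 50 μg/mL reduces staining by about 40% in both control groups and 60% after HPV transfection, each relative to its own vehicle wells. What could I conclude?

Your comparison needs the starting cells to be free of HPV 16, since an already positive line would turn this into a test of extra viral copies. CAL 27 is an established HPV-negative line, and yours comes from ATCC. It would take misidentification or substantial cross-contamination to change that, so I see little reason for concern.

Grape seed proanthocyanidins can stick to protein and plastic and might add colour or retain stain. Your cell-free blanks, matched for extract concentration, cover the plate background. Any remaining cell-associated staining would have to differ markedly with transfection to create a 20-point gap, which is unlikely in the same cell line.

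Transfection itself could also make the cells more vulnerable. The agreement between untransfected and mock-transfected cells argues against the procedure doing so, and normalising each group to its own vehicle wells accounts for differences in starting attachment. If your mock contains no DNA, it leaves a narrower possibility that plasmid uptake contributes. Treating empty-vector or GFP-transfected wells with extract would separate that from an effect of the viral sequences. Incomplete delivery would tend to dilute a real effect in the recipient cells.

Provided the gap holds across your three experiments, you could conclude that HPV 16 transfection makes CAL 27 cultures more susceptible to growth inhibition by this extract at 50 μg/mL, leaving about 40% of vehicle staining compared with 60% in the controls. Show the full dose responses and the vehicle growth curves, so readers can see whether the greater inhibition accompanies faster underlying growth. Crystal violet measures attached biomass, so the result does not distinguish slower division from death or detachment. It applies to transient transfection of this one line and does not yet identify a viral gene or predict the response of HPV-positive tumours.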